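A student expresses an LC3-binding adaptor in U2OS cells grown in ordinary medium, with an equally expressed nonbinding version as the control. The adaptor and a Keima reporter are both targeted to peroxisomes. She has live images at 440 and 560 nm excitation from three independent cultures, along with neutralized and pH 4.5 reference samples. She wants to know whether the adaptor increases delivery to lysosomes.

**1. What would a rushed answer get wrong?**

It might declare the acidic fraction an undercount simply because the experiment combines Keima with forced LC3 tethering. That concern arises when lipid droplets are driven into lysosomes. The lipid load can weaken acidification and prompt exocytosis, hiding delivered cargo in the induced cells. Even there, the evidence comes chiefly from synthetic tethers in cultured lines.

**2. Does that concern apply to these cells?**

No. The cargo is peroxisomes, so the adaptor is not packing lysosomes with stored fat. Induced pexophagy is not expected to trigger that export response either. She can read the Keima shift as delivery without adding an enclosure-based correction or a secreted triglyceride assay.

**3. How should she analyze the images?**

She should subtract background, segment on the sum of both channels, and calculate I560/I440. She then chooses one threshold separating her neutral and acidic references and divides the reporter area above it by the total reporter area in each cell. Finally, she compares adaptor with control, treating the independent cultures as replicates.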